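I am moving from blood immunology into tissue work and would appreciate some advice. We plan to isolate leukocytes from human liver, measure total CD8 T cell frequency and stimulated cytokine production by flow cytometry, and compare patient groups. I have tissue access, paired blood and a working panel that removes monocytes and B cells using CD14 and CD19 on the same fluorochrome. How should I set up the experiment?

Split those two antibodies first. A variable share of liver CD8 T cells bears CD14, seemingly obtained from myeloid cells, and that share is especially active in making cytokines. Your panel would underestimate both frequency and function, by different amounts in different people.

1. Leave CD19 in the dump and assign CD14 a clean channel. Use Fc block and, preferably, an Fc-silenced antibody.
2. Gate on lymphocyte scatter, tight singlets, viability and CD45, then take dump-negative cells expressing CD3 and CD8.
3. Divide that population by CD14 using a fluorescence-minus-one control. Present both subsets and their total, including unstimulated cytokine values.
4. Check for monocyte doublets by comparing size, CD45 and T-cell receptor intensity between subsets. Expect almost no positives in blood.
5. Estimate the response a dump would miss as f(p − q), where f is the CD14-positive fraction before culture, and p and q are the responding proportions with and without CD14.

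Some laboratories see far fewer of these cells than others, so let your first fresh specimens show how much this matters in your cohort.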